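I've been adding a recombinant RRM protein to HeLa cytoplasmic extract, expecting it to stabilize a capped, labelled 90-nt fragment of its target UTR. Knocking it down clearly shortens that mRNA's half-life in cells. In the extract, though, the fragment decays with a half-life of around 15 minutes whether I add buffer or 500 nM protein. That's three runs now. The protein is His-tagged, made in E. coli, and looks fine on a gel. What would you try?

My best bet is that your fragment decays by a route the protein doesn't control. Many UTR-binding stabilizers slow deadenylation or compete with destabilizing factors. If your 90-mer has no poly(A) tail, 3′ exonucleases can attack it directly, bypassing that regulation.

Before another time course, do a gel shift with the fragment in your decay buffer, since looking fine on a gel says little about activity. Then UV crosslink in extract and pull down the His tag. Binding in both points to the first two causes below, while failure in either points to the third.

1. The substrate lacks what the protein regulates. Compare the capped fragment with and without a tail of 60 to 100 adenosines, ideally alongside a longer UTR that includes neighbouring destabilizing elements. Sample at 0, 5, 10, 20, 40 and 60 minutes on a denaturing gel, following tail shortening as well as RNA loss. If the tailed RNA barely decays, titrate in poly(A) competitor to sequester PABP.

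2. The extract already has enough of the protein. Knockdown shows that losing it matters, but adding more may do nothing to a trace of RNA. Compare a binding-site mutant, which should decay faster if so, then add your protein back to depleted or knockdown extract.

3. The protein isn't occupying the site. If it fails in buffer, check A260/A280, since a value well above 0.6 suggests bacterial nucleic acid, and repurify with a 1 M salt wash and a heparin column. If it fails only in extract, titrate up to about 2 µM, or try protein from mammalian cells in case it needs a modification or partner.

Look at your existing gels for a shorter band that appears only with protein, because measuring full-length RNA alone would miss local protection.

If add-back still does nothing with a tailed substrate, move to wild-type and site-mutant UTR reporters in cells, with knockdown and rescue. The effect may require translation or be indirect.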